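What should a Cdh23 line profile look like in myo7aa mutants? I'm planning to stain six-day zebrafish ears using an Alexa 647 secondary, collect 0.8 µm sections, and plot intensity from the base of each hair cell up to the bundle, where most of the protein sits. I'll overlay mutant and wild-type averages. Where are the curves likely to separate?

Most of your line crosses territory containing very little target. Below a stain's detection floor, a little and almost none give the same trace, so real differences flatten out. A peak where protein gathers can meanwhile survive a poor supply.

Your curves may therefore hardly separate at all, with each running along background and rising at the bundle. That would suggest a normal mutant, although it actually has far less Cdh23 in the cell body.

A dye-labelled secondary can leave even the wild-type cell body blank. To see that pool, use biotinylated secondary (1:250, overnight), avidin-biotin-peroxidase complex (25 minutes, no azide) and fluorescent tyramide (1:50, about 20 minutes). Establish a clear wild-type signal against no-primary and Cdh23-deficient controls, then treat the genotypes identically. Don't read fold changes off the amplified curves. Score cell bodies as brighter or dimmer, and assess bundles in a separate Alexa set.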